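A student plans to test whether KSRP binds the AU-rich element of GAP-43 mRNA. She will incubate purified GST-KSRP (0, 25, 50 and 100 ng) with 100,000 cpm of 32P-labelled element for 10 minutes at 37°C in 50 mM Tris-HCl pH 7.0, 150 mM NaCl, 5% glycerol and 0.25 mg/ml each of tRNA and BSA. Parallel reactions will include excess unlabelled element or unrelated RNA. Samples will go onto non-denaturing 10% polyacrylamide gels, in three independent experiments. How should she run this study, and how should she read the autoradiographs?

A shifted band shows that something in the protein preparation holds the RNA, so the GST tag deserves consideration. To explain a shift, GST would have to bind at roughly tens of nanomolar, assuming a 20 µl reaction, in 150 mM salt and against a large excess of tRNA. GST has no appreciable RNA affinity under such conditions, whereas KSRP has four RNA-binding KH domains. The tag is therefore a very unlikely cause, and one lane of equimolar GST will document this. GST dimerization could strengthen apparent binding, but that matters for measuring affinity more than for detecting an interaction.

The fusion is also large, roughly 100 kDa per subunit, so its complex will move slowly through 10% acrylamide. This only obstructs interpretation if the complex stays in the well, where it resembles aggregate. In that event, a 5–6% gel should resolve it.

She should proceed as planned, adding each competitor before the probe at matched molar excess, for example 100-fold, running the gels cool, and exposing them without saturating the bands. The expected result is free probe alone at 0 ng and a slower band that strengthens from 25 to 100 ng as free probe declines. Loss of that band with unlabelled element, but not with unrelated RNA, indicates direct, selective binding of KSRP to the GAP-43 element in vitro. Equal competition by both RNAs would indicate nonspecific binding. Bound fractions can be reported for each lane, although three protein doses will not give a reliable dissociation constant.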